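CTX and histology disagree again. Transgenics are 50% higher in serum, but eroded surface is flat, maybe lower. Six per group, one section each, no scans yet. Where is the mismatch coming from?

My best bet is that they're measuring different things: CTX reflects total resorption, while eroded surface is a fraction of the surface at one site. I'd consider these in order:

1. The transgenics may have more bone. With 50% more surface, the same eroded percentage could give 50% more CTX. Check bone area, total perimeter and eroded perimeter per tissue area on your existing sections.
2. The histology may be too noisy. Eroded surface is subjective, and one section from each of six mice could miss this difference. Score three or four spaced levels blind, with TRAP staining for osteoclast number and surface.
3. Resorption may be faster or happening elsewhere. Eroded surface doesn't measure rate, and quick refilling can even lower it. Check P1NP for high turnover, and examine the endocortex and a vertebra.
4. Serum collection may differ between groups. Unless age, sex, fasting, time of day and plate were matched, repeat with those controlled.

Remeasure the slides today, then get microCT on any remaining bones before cutting more. More surface in proportion to CTX supports the first explanation, whereas low bone volume or porous cortices suggests a real increase in resorption. If it's still unclear, culture osteoclasts on bone slices and measure pit area per cell.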